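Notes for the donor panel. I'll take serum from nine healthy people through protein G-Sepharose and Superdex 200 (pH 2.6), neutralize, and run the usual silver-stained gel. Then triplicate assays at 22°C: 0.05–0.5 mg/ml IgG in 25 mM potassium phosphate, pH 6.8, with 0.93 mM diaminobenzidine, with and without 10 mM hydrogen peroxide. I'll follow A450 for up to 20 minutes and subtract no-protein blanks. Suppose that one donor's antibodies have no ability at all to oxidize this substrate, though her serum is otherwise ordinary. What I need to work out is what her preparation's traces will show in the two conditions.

If her antibodies are inactive, both blank-subtracted traces should be flat. Diaminobenzidine oxidizes slowly by itself, somewhat faster with peroxide, but the matching no-protein blanks remove that.

Could ordinary serum enzymes come through and give her a false signal? A silver-stained gel would miss traces, so the question is how much could survive purification. Myeloperoxidase starts at very roughly a few parts per million relative to IgG. Ceruloplasmin is more abundant but is a slow oxidase. Protein G washes away the great bulk of these and of haem-carrying proteins. Gel filtration at pH 2.6 then separates material that was clinging to the IgG, and the acid also tends to strip metals and haem from whatever remains. With ordinary serum, the residue is unlikely to give measurable colour in 20 minutes.

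I expect her corrected A450 to stay at about zero, with and without hydrogen peroxide, and to show no meaningful rise in slope from 0.05 to 0.5 mg/ml IgG.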